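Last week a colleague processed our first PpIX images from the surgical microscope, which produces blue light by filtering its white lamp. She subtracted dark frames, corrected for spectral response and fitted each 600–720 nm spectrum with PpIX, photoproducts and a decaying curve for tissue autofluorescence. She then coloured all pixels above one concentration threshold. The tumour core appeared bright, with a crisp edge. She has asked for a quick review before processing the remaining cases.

The decaying background should be replaced before she continues. Lamp light leaking through the filter reflects from tissue and increases toward the red, sometimes enough to reverse the background's slope. Neither correction removes it. Her curve leaves that light to distort the amplitudes and residuals, so the crisp edge may conceal a weakly fluorescent rim.

She should refit with b₀ + b₁(λ − 660)/60 as the background, leaving both coefficients unrestricted and keeping the fluorophore amplitudes nonnegative. Extra terms are justified only if blanks, normal tissue or glints still give patterned residuals. Loss of weak signal is likely but unquantified, and she can test it by adding known PpIX spectra to blanks and running both models.

The single threshold should also go, since sensitivity varies strongly with blood content. From each pixel's design matrix A and residual variance s², she can compute s²(AᵀA)⁻¹ and the 99.99% confidence half-width h of the PpIX amplitude a. Opacity should then be max(0, 1 − h/a), with zero opacity when a is zero.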